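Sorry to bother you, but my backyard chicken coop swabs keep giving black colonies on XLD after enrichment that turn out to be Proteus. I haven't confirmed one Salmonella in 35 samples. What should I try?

I'd switch your selective enrichment to MSRV (modified semisolid Rappaport-Vassiliadis) agar and add a Salmonella chromogenic plate alongside the XLD. Proteus is very common in coops and can bury a few Salmonella, and MSRV is the standard choice for poultry faeces and dust.

- Pre-enrich in buffered peptone water, about 1 in 10, for 18 hours at 37°C.
- Spot 0.1 mL onto MSRV as three drops and incubate at 41.5°C, lid up. Look for a hazy halo at 24 and 48 hours.
- Streak from the halo's outer edge, since Salmonella usually migrates ahead of its competitors. XLT-4 is a good alternative to chromogenic agar because it strongly suppresses Proteus.
- Pick up to five well-separated suspects per sample and screen them on urea. Proteus usually turns it pink within about six hours. Take the negatives on to TSI and LIA with antisera, or MALDI.

If you can't get MSRV, use 0.1 mL of pre-enrichment in 10 mL of RV broth at 41.5°C. Check the actual temperature, as running cool lets more competitors through. Read XLD at 18 to 24 hours, favouring red colonies with black centres. MSRV misses the nonmotile Pullorum and Gallinarum, so add selenite cystine broth and pick non-black suspects too if those matter.

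Your negatives may also be real. Many backyard flocks test negative, and none in 35 is plausible, especially from only a few coops. To find out, spike a spare coop sample with roughly 10 to 100 cells of your control strain and run it through your current method, handling it last. If you recover it, the method is probably fine. If you only get Proteus, you could be missing positives.

Better samples help as well. Boot swabs, dust and 25 g of pooled droppings generally beat small surface swabs, and because shedding is intermittent, it's worth visiting each coop two or three times.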